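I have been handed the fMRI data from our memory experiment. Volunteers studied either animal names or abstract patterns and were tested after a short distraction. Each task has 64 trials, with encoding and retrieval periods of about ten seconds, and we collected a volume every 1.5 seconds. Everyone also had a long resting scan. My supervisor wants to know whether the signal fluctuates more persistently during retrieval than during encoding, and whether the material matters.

Seven volumes cannot support a Hurst exponent, so I will cut seven from each phase onset and join them in trial order, giving 448 points per region and condition.

My first thought was to use the whole run as the baseline. But joining short task segments generally raises the exponent, possibly by a few tenths, to near that of segmented rest. I would be crediting memory with an effect of my own processing. I therefore need rest cut into seven-volume pieces, shuffled and matched in total length.

For detrended fluctuation analysis, I will cumulatively sum each demeaned series, remove quadratic trends in windows of size s, and take the root-mean-square residual F(s). After averaging F(s) across sessions, I will fit H as the log-log slope over small scales that are straight in all conditions.

Then I can compare phases, materials and segmented rest within each region, since a brain-wide mean could bury the differences. The rise is not guaranteed with our timing, so I will measure it. These values will describe only short-scale structure.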